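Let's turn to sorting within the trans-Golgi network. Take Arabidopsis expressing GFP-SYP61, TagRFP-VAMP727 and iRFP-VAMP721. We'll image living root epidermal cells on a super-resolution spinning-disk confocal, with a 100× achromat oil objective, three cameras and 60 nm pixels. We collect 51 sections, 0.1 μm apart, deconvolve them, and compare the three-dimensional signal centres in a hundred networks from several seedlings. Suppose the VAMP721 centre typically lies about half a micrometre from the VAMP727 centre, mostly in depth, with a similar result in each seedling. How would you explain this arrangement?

An achromat brings only two wavelengths to a common focus, so TagRFP and far-red iRFP signals from one spot can appear several hundred nanometres apart in depth. Separate cameras can add their own focus offsets, and ordinary deconvolution corrects neither. Our displacement fits this pattern: networks lie at varied angles, so real zones should separate sideways too, whereas an optical shift would recur along the same axis in every seedling.

We are most likely seeing chromatic displacement. We should switch to an apochromat, register the channels using multicolour beads, and check the correction in roots carrying one protein labelled with both tags. Only separation that survives would support distinct sorting zones.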